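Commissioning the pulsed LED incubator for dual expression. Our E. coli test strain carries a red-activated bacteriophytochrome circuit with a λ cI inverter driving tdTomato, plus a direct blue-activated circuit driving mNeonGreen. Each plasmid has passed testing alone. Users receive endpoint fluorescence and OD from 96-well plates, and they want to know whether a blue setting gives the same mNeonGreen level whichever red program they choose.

1. Write the expected cI level beside each program. It is highest without red, when tdTomato is off. Provisionally expect less mNeonGreen there, because cI can suppress circuits with no designed target. Considering only tdTomato burden predicts the reverse.
2. Read both reporters across a red-by-blue grid, including zeros. Average intensity equals peak intensity times the fraction of time on. Include red near 1–2 µW/cm², where the response may already be half-maximal, and watch for activation by strong blue.
3. At one inducing blue setting, divide background-corrected mNeonGreen/OD under full red by that under no red. Above one suggests repressor-associated suppression, below one suggests burden, and near one leaves cancellation possible.
4. Repeat with the inverter removed from the red circuit. If red no longer moves mNeonGreen, the inverter is implicated. Burden is unmatched, since the response reverses and maximal tdTomato may fall severalfold.
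5. Record the ratio for this strain. The evidence is narrow and some pairings are unaffected, so borrowed correction factors are unreliable.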